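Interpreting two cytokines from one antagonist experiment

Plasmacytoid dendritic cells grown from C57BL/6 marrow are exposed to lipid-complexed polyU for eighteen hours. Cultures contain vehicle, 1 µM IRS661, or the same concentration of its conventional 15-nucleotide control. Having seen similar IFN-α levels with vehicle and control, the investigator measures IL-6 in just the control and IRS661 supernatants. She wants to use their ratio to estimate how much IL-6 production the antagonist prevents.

Such data arise when a control is judged on one stimulated readout. This 15-mer can leave polyU-driven IFN-α nearly unchanged while increasing IL-6, and can induce both cytokines by itself. Her ratio may therefore overstate inhibition.

She should substitute an equimolar, fully phosphorothioated scramble of IRS661 and measure both cytokines in medium, lipid alone and complexed polyU. An acceptable control remains at baseline without agonist and matches vehicle with it, neither stimulating nor inhibiting. Evidence here is limited to one laboratory, and any scramble needs this check in her own cells.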